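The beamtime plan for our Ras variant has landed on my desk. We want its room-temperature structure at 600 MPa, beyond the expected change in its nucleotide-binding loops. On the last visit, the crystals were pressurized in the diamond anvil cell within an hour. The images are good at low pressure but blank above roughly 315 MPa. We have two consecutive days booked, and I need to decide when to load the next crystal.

Blank images like these probably arise when compression outruns the lattice's slow, collective switch and leaves conflicting conformers side by side. I cannot rely on waiting at 600 MPa, or merely crossing more gently, to fix that. I will load on the first evening and park the crystal near 210 MPa, a third below the failure point, for 12–16 hours, tolerating weaker spots. On day two I will confirm the pressure, ascend, and collect once readings stabilize. Precedent is slim, so test images above 315 MPa will be my check.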